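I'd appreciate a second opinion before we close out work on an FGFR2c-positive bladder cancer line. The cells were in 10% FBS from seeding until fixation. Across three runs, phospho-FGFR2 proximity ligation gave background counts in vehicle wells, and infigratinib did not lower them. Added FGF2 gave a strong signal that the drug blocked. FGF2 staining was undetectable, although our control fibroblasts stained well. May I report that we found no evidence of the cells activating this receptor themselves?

Report the negative and move on. Such a result can mislead when overnight starvation has reduced the cells' own FGF2, leaving only the response to added ligand. Your cultures stayed in 10% FBS, so that explanation does not apply. Present puncta per nucleus for all four treatments beside the FGF2 staining, state the serum concentration, and conclude that no autocrine activation was detectable under these conditions. Starvation affects FGFs inconsistently across labs and cell types, so check ligand in both media if you adopt it in future work. This experiment needs no additional arm.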